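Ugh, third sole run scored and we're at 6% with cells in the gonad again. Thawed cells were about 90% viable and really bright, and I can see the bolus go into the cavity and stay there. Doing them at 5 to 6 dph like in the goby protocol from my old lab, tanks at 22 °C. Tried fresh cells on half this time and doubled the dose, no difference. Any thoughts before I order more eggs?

My best bet is that you're injecting too early. Senegalese sole take donor cells best around the onset of metamorphosis, about 10 dph and 5.2 mm at 22 °C. Younger and older hosts colonise poorly, possibly because the gonad is only briefly receptive, so goby timing doesn't carry over. Your viability, labelling and delivery look fine, and fresh cells doing no better clears the freezing.

Order the eggs, split one spawn and inject at about 5, 8, 10 and 12 dph, keeping 5 as your reference. The exact peak is uncertain, so bracket it, especially if yours is another sole species. Aim for 40 to 50 scored fish per age, injecting extra in the youngest group, and use thawed aliquots from one donor pool at your original dose. Record length and eye migration daily, and fix ten larvae at each age for histology or Vasa staining to see whether their germ cells are enclosed yet. Early eye migration is fine, but avoid fully settled fish. If the window proves brief, rearing at 18 to 19 °C should stretch it, though it will also come later.

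The next suspect is the donor material. Only undifferentiated spermatogonia colonise, and a prep can be 90% viable with hardly any, in which case doubling it achieves little. Before the eggs arrive, look at a smear or section for large round cells with big nuclei and prominent nucleoli. If it's mostly spermatids and sperm, switch to immature males or enrich on Percoll, checking each band.

Less likely, you're missing positives behind pigment or gut autofluorescence. Dissect a dozen negatives if you have any left, and examine the ridges beside uninjected siblings. In the next run, also check a few fish a week after injection, since cells at the ridge that later vanish suggest loss or fading rather than failed homing.

If every age stays near 6% with a spermatogonia-rich prep, use the age with the best survival and scale up. About 350 scored fish would give you 20 positives.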